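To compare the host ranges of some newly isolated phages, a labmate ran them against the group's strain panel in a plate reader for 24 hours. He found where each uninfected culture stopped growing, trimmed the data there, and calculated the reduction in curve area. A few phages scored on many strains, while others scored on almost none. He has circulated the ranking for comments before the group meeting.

The trimming needs to be undone before this ranking is used. It favours quick killers and erases any lysis that begins after the control's growth ends, so a low scorer might actually have a broad range. He should integrate every pair from zero to 24 hours and count a hit wherever the infected area is under 80% of the same strain's control area and beyond control scatter. The first time the accumulated area drops under that percentage should be reported separately as speed. Plotting the pairs that switch calls will show whether late lysis was being missed.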